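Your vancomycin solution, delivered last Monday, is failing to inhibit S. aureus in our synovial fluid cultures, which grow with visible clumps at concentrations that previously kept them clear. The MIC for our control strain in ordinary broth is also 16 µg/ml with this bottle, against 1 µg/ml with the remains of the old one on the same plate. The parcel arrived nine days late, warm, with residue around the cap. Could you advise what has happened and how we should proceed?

The vancomycin has most likely lost potency through heat or leakage in transit. A 16-fold higher broth MIC beside the old bottle points to this solution rather than your strain or synovial fluid. I'm sorry for the disruption.

1. Stop using the bottle and set it aside, bagged. Don't compensate with higher doses, since its concentration and sterility are uncertain.
2. Send us the order and lot numbers, photographs of the cap and both MICs so we can arrange a replacement.
3. Meanwhile, use the old stock if in date, or dissolve powder in water at 10 mg/ml, correcting for potency. Filter sterilise and freeze aliquots.
4. Check new stock against S. aureus ATCC 29213, expecting 0.5 to 2 µg/ml, then repeat the affected experiments.

Clumping is normal when S. aureus grows in synovial fluid.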